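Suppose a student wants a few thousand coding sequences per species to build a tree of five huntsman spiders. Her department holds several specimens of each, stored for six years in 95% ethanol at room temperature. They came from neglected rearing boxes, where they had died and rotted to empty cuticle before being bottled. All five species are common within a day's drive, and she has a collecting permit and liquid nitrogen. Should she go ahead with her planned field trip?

The answer follows from tracing a sequence read back to the animal.

A transcriptome read is copied from cDNA, and cDNA is copied from RNA made in living cells. The RNA available for extraction is therefore whatever was present at preservation, less whatever is lost in storage and handling. Amplification multiplies surviving templates, and homology searches identify sequenced ones. Neither recreates a molecule that has gone.

For huntsman spiders preserved with their tissues intact, years in 95% ethanol at room temperature can leave plenty to work with. Good extracts give thousands of shared single-copy genes, so dismissing such a collection can waste useful material. In that situation, it pays to compare a few expendable specimens with a fresh control before recollecting.

These spiders, however, were empty cuticle when they entered the ethanol. Their soft tissues and RNA had already decayed, and any RNA on the remains would come largely from decomposers. However well the ethanol performed afterwards, there was no spider transcriptome for it to preserve, and a pilot on these remains would not change her choice.

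The ordinary route applies:

1. Collect several living individuals of each species, identify them, and retain a separate voucher.
2. Freeze the animals intended for sequencing in liquid nitrogen and keep them frozen until extraction.
3. Grind the tissue cold and extract total RNA with TRIzol.
4. Check it by capillary electrophoresis, reading the entire trace because a natural break in the 28S rRNA of many arthropods distorts integrity scores.
5. Prepare cDNA libraries, sequence paired ends, and assemble with a program such as Trinity.
6. Remove redundant, prey and microbial transcripts, then assess completeness against conserved arachnid genes.
7. Identify single-copy orthologs, align them, discard short or sparse alignments, and infer the tree.

She should make the field trip and sequence the freshly collected spiders.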